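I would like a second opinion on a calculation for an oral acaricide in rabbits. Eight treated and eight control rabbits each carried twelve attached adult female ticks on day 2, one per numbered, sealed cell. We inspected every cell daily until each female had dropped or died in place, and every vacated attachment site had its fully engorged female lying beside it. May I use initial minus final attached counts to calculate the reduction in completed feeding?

Yes, you may. Subtraction misleads when feeders go unseen or newly visible ticks offset departures, as happens with tiny larvae on rodents. Your females were followed individually, and every departure was matched to an engorged tick, so the difference equals the number that completed feeding. Take that difference for each rabbit and average it within groups. Report 100 × (C − T) / C, with C the control mean and T the treated mean, and calculate the confidence interval with rabbits as the replicates.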